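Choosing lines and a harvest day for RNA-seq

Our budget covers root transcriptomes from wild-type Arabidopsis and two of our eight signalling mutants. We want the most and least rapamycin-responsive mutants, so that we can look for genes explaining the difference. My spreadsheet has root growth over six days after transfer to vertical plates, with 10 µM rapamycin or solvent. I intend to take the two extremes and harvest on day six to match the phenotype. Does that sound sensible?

Both choices depend on the drug still working, which your spreadsheet cannot show. On solid medium, roots can escape inhibition by 10 µM rapamycin after just a day or two. Precipitation is a possible, unproven explanation. Your totals may therefore consist mostly of recovered growth, leaving noise to decide the extremes, and you might sequence roots that stopped responding days earlier.

Run this before paying for libraries:

1. Pour fresh plates and store them in the dark. Give all nine lines their own solvent controls, with 0.1% DMSO throughout. Include AZD-8055 at about 0.6 µM, which should roughly halve wild-type growth and keep it down.
2. **Mark every tip at transfer and every 24 hours for six days.** Look for precipitate as you go.
3. Scan with a ruler at the end and trace from mark to mark.
4. **For each line and day, compute R = mean treated increment / mean solvent increment.** Running totals would carry the early deficit forward and make recovered roots look inhibited.
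5. Graph R over time, with uncertainty from replicate plates.
6. Pick one window for every line. If R heads back to 1, take the early days, probably the first two, and record recovery time separately. If R settles at a lower level, take that plateau or the total.
7. Within the window, test line by treatment on log growth, accounting for plate. Select your mutants from those effects, and harvest inside that window too.

Recovery on rapamycin alongside continued inhibition on AZD-8055 suggests trouble with the compound, so do not label it resistance. To describe your chosen mutants as generally altered in TOR sensitivity, compare half-inhibitory doses across roughly 0.03–10 µM AZD-8055. That will not reveal differences involving FKBP12, which only rapamycin needs.

Support for the fading is narrow, covering wild type on one medium. Your mutants may behave differently, and growing the RNA samples in liquid would call for a separate time course.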